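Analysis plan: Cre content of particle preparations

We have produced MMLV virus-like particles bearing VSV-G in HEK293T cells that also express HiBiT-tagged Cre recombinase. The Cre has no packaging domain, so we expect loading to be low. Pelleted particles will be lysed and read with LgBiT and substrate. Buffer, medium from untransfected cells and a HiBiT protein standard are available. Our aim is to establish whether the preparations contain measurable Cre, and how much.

Detection will be judged against three independent preparations carrying untagged Cre, produced and pelleted identically. Such particles can give light without any tag, which particle-free buffer and medium cannot reveal, and this could account for a scarce cargo's entire reading.

All samples will share one plate and be read within the linear range. After subtracting buffer, we will calculate S = T − U × (Pt/Pu), where T and U are tagged and untagged readings, and Pt and Pu their p30 capsid inputs. We will quantify Cre only if S exceeds three standard deviations of the untagged preparations at that input.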